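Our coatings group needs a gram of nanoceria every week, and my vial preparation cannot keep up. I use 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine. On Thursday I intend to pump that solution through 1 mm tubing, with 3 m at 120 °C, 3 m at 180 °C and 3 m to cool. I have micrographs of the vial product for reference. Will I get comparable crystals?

Pumping the solution straight through is the usual choice, but it blocks the heated tubing. Instead, merge 2 mL/min of precursor with 1.5 mL/min of water at a room-temperature tee, and deliberately let the water boil downstream. The vapor seems to sweep the reacting droplets along, so adding back pressure could be counterproductive. Clamp the outlet into a vented bottle behind a hood shield. Your crystals should be uniform and similarly shaped, though roughly double the diameter. Confirm that against your micrographs, and compare timed collections, because extended operation is untested.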